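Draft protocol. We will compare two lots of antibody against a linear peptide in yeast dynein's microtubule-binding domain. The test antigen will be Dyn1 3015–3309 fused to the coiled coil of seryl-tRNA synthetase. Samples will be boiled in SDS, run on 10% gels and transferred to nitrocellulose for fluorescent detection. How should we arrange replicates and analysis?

Comments. Joining coiled coils can trap an attached domain in one conformation by fixing the helices' alignment. These boundaries give dynein's weak register, so a strong-state binding assay would call for the 3097–3220 graft or cross-linked 3019–3309. That effect requires a folded stalk, however. This antigen will be denatured, and the peptide is the same in either register, so the construct is suitable as written.

1. Load two identical twofold dilution series on each gel.
2. Divide the membrane and probe each half with one lot.
3. Repeat on three days, alternating sides.
4. Image the halves together and compare background-subtracted slopes within the linear range.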